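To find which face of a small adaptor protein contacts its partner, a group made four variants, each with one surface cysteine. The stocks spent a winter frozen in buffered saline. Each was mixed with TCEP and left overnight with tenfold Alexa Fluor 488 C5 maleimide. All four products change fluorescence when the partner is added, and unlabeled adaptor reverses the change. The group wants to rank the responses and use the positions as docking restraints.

**1. Can these responses be assigned to the four positions?**

They cannot yet. An engineered cysteine can form a disulfide dimer during storage, and some such dimers resist TCEP. With excess dye overnight, maleimide also reacts with lysines and the amino terminus. The resulting probe can respond to its partner and be displaced by unlabeled protein, so the docking could rest on positions that carry little dye.

**2. How should the probes be prepared?**

Establishing reduction comes first. Compare untreated and reduced aliquots of every variant by nonreducing SDS-PAGE, watching for a band at twice the monomer mass. Begin with 10 mM DTT for 30 minutes at room temperature, varying time and concentration if dimer persists. Essential native disulfides may require gentler treatment. The evidence for TCEP resistance comes from full-length cytochrome b5, so TCEP remains acceptable if this adaptor's gel shows that it works.

Reduce each batch under conditions giving essentially all monomer. Desalt thoroughly because DTT consumes maleimide. Immediately add fivefold dye for two hours at room temperature near pH 7.4, then remove free dye. Cysteine-free adaptor processed in parallel should stay almost unlabeled. If uptake is poor, recheck reduction and DTT removal instead of adding dye or time.

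**3. What must be shown before docking?**

Calculate dye concentration as A₄₉₃ / (72,000 M⁻¹ cm⁻¹ × path length in cm), correcting for any heme, and look for about one dye per protein. A fluorescent dimer that DTT splits reveals dye somewhere other than the cysteine.

Next, digest with trypsin and locate the dye by tandem mass spectrometry, since intact mass only counts dyes. Search for +698.099 Da and the hydrolyzed +716.110 Da adduct on cysteine, lysine and the amino terminus. Repeat the binding measurements with probes labeled solely on cysteine, and derive restraints from those.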